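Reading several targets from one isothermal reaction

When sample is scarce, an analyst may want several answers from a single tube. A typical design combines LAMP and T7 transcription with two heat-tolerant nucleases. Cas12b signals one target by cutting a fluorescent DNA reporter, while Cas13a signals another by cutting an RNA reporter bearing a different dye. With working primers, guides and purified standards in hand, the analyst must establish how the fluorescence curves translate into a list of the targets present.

Reporter chemistry alone does not guarantee independent channels. Activated AapCas12b can cleave many RNA reporters, including the mixed-base substrate of TccCas13a, although it spares poly(U). The resulting false positive resembles contamination but survives fresh reagents. BrCas12b and its engineered variant also cleave RNA. Because AapCas12b and TccCas13a sometimes coexist without trouble, each laboratory must test its own system.

Begin with the decisive control, which is the intended mixture containing only the Cas12b target, in abundance. Watch the RNA channel. A no-template control is no substitute, since it never activates Cas12b. Also test all pairings of activated enzyme and reporter against no-target reactions at the working temperature. Suitable Cas12b conditions are about 100 nM enzyme and guide and 1 µM reporter in amplification buffer.

Without crosstalk, TccCas13a may report an independent target. With crosstalk, combine AapCas12b and poly(T) with HheCas13a and poly(U). First screen primers and guides to establish that HheCas13a gives a usable one-pot signal, which is not assured.

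TccCas13a can supply a third channel through its mixed-base reporter, but only as an internal control if Cas12b lights that channel. The Cas12b target must then qualify as proof of a valid sample, and complete absence of signal invalidates the test. TccCas13a cuts poly(U) somewhat, a leak reduced by using less poly(U) reporter.

Starting conditions are 56 °C for one hour, with each enzyme–guide complex at 80 nM, DNA reporter at 4 µM and, where included, poly(U) at 1 µM and mixed-base reporter at 2 µM.

Finally, run no target, each target singly and every combination. For each channel, calculate (signal − no-target background) / highest corrected signal. Every independent RNA channel must remain at baseline with Cas12b target alone. Change any such reporter whose stray signal requires active Cas12b and persists without Cas13a.

The three-channel design rests on little evidence. Other buffers, temperatures and Cas12 enzymes require new reporter screens, while crude samples and trace detection against excess Cas12b target require their own validation.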